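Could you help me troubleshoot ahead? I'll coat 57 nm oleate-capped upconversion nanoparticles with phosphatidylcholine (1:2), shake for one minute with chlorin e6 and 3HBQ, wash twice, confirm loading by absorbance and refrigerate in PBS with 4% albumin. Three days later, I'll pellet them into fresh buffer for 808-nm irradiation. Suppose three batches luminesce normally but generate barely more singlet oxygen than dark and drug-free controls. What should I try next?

I first ask what holds the drugs in place. After a minute's shaking, they have simply partitioned into the oleate and phosphatidylcholine layer. They can survive two washes because water is a poor destination for them, but the absorbance reading only establishes loading on that day.

PBS can attack lanthanide fluoride surfaces, although damage sufficient to abolish activation should also dim the luminescence, which is normal.

Albumin is there as a stabiliser, but it also binds chlorin e6 and hydrophobic aromatics well. At 4% it is roughly 0.6 mM, probably a large excess over the drugs, and three days gives ample time for exchange even in the cold. Pelleting then discards the albumin-bound drug with the supernatant. That would leave bright but nearly empty particles in every batch.

I think the storage medium has most likely stripped the cargo. I would next measure drug absorbance in the storage supernatant, against an albumin blank, and in an extract of the pellet. Then I would split a fresh batch, irradiating some immediately and the rest after three days with or without albumin. If activity follows retained chlorin e6, I would load just before use or store without protein, leaving the laser settings alone. For use in serum, the drugs will probably need covalent attachment or tighter encapsulation.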